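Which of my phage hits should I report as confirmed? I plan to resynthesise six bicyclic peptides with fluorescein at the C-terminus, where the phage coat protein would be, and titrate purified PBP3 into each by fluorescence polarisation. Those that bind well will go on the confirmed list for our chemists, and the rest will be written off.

Measure any apparent failure without its dye, by surface plasmon resonance, before writing it off. An end that tolerates phage may still make a poor labelling site: a low nanomolar binder can read as micromolar with fluorescein there, a hundredfold or more weaker than with N-terminal fluorescein. This rests on a single peptide against E. coli PBP3, so its frequency is unknown. If you want tracers, label each end separately and compare them in one assay. Confirm the hits that bind tightly unlabelled, and reject those that stay weak.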